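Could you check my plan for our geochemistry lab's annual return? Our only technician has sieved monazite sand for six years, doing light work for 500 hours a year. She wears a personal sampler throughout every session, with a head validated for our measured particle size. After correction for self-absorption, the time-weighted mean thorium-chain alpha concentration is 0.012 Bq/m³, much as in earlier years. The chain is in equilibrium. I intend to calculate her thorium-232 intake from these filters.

A hasty answer would order urine tests on seeing six years of monazite work, and then mistake dietary thorium for occupational intake. Measurements on the body earn their place when exposure is substantial, especially where group averages or samplers that miss coarse dust could conceal a much larger intake. Your filters cover all of her own work, with a suitable head, and the concentration is very low. Go ahead as planned.

Multiply 0.012 Bq/m³ by 500 hours and by 1.2 m³/h, the breathing rate for light work. That gives 7.2 Bq of chain alpha activity. Divide by six to obtain 1.2 Bq of thorium-232 for the year.

This averages about 0.003 Bq/day. Several years at 1 Bq/day produce roughly 0.2 mBq/day in urine, so she would excrete under 0.001 mBq/day from work, below even the mass spectrometry detection limit of 0.002–0.01 mBq/day. Her lung burden would also be far too small to count.

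Report 1.2 Bq with no further multiplier, continue the sampling, and revisit the assessment if her work changes.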